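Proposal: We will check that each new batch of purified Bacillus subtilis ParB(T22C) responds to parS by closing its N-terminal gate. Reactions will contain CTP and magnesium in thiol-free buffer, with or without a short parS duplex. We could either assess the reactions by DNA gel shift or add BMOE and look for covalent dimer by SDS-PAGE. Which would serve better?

Review: One might fear that reducing agent would consume the BMOE, but your buffer contains no thiols.

A subtler concern is that you would be trapping a reversible state, which goes unseen if it empties much faster than it fills. In autophagy, for instance, faster clearance can lower the marker LC3-II even as activity rises. Inside cells, ParB(T22C) gives barely any dimer despite occupying the chromosome, presumably because hydrolysis outpaces closure.

Your protein is purified, however, and with CTP and parS enough of it is closed to give a clear dimer. The difficulty in cells doesn't apply.

Choose cross-linking, since a gel shift reports DNA binding and leaves the gate unexamined. Run the paired reactions as proposed, quench the BMOE and quantify dimer over total ParB. Accept batches that show a clear increase with parS.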